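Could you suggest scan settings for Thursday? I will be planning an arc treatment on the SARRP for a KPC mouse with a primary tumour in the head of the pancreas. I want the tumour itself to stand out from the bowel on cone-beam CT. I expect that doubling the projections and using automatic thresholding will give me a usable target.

Extra projections will still leave the tumour blending into its neighbours. Give intravenous Fenestra LC on Wednesday, about 24 hours beforehand, starting from the supplier's dose. This liver agent collects in KPC tumours, which are poorly outlined after one hour but show patchy brightness the next day.

On Thursday, use 60 kV, 0.8 mA and 1440 projections. Recognise the bright liver and spleen by shape and location, then find the patchy mass. Skip thresholding, which could cut out tumour, and draw around the entire mass, dim regions and all.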